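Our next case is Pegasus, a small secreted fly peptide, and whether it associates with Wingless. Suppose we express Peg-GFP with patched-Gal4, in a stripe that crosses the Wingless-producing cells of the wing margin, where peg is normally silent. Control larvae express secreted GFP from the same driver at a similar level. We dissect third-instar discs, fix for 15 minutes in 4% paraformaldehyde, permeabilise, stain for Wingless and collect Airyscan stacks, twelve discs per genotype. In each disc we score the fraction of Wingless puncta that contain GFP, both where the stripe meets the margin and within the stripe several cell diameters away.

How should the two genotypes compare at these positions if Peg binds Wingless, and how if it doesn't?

We should expect some overlap without any binding. Where the stripe meets the margin, the same cells make both proteins, so they share secretory compartments. Farther away, Wingless puncta are mostly endosomes, which can also take up fluorescent protein from the surrounding fluid. Airyscan cannot distinguish sharing a small vesicle from molecular contact. However, secreted GFP is made by the same cells at a similar level and has access to both routes, so our control measures this incidental overlap. The informative quantity is the excess over that control, with each disc as one replicate.

If Peg binds Wingless, we expect a larger fraction of Wingless puncta to contain GFP in Peg-GFP discs. The difference should be clearest several cells from the margin, and may be small at the margin itself, where shared secretion raises both scores. If Peg does not bind, we expect similar scores in the two genotypes at each position, probably higher at the margin. An excess away from the margin would thus support association, whether direct or through a shared partner.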